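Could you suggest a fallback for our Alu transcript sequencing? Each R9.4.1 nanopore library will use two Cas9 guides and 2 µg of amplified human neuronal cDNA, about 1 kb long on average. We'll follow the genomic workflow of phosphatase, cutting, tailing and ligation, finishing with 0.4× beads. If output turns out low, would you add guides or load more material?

Before doing either, consider the bulk of the sample, which your workflow treats as dead after a single modification. Nominally dead components often work a little, and that can be enough to monopolise a limited supply. Cloners meet this when genes for benzoate uptake and activation can't be combined in E. coli even without inducer, probably because basal expression locks coenzyme A into a useless product.

In your library, the useless product would be background cDNA joined to just one adapter strand. It probably forms at the 3′ hydroxyls that phosphatase leaves, of which you have roughly 6 pmol. The upshot is that adapter fills over half the pores, and good guides look inefficient. New guides would leave those ends in place, while more input would add to them.

Since dephosphorylation doesn't suffice for amplified cDNA, I would block the ends, preferably from the first attempt. Give the starting cDNA 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL for two hours at 37 °C. Inactivate for 20 minutes at 75 °C and purify before the phosphatase. Adapter occupancy then drops to almost nothing. Also, Cas9 holds on to one of the ends it creates, so digest it with thermolabile protease and heat-inactivate before tailing, which raises output about fourfold.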